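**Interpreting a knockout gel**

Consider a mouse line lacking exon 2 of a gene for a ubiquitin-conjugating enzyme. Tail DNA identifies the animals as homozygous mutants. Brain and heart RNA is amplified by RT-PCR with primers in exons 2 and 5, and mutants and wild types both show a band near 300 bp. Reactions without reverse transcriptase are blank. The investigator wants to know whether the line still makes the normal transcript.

This pattern can arise when a spliced message was reverse transcribed in an ancestor and inserted elsewhere in the genome. The resulting retrocopy is untouched by gene targeting, and its RNA can carry both primer sites at the original spacing. Mouse Rap1a has copies of this kind. Neither band size nor dependence on reverse transcriptase therefore shows that a knockout has failed.

To identify the source, query the available genome assemblies with the mRNA sequence and align the intronless hits with the gene. Pick an enzyme that cuts only the parental product, and compare digested with undigested samples from each genotype. A pure parental sample must cut completely. If wild types yield fragments and mutants yield only resistant product, the intact parental transcript has been lost.

Confirm the assignment by sequencing several clones from the mutant band and tracing their variants to specific loci. Authentic parental sequence calls for checks on contamination, genotype and the deletion itself. Messages that skip exon 2 require a separate reaction with primers on either side of it.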